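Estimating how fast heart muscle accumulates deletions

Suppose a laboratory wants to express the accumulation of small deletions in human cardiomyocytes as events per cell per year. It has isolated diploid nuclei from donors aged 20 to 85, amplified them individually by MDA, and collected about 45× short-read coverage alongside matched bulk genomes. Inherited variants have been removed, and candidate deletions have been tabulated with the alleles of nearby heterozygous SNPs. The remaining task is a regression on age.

Most analysts would first count candidates that segregate perfectly with one SNP allele and regress those counts. That slope would mislead. Misaligned or wrongly clipped deletion reads can resemble reference, so perfection removes roughly 30% of true events. Counts also reflect each cell's amplification artifacts and cover only the phaseable quarter or so of the genome.

Instead, require two supporting reads, admit up to one non-supporting read on the deletion haplotype, and admit no supporting read on the other. Because this lets more chimeras through, model every cell separately. Let T(c) be the number of candidates with support c divided by the number of positions with c phaseable reads. With nonnegative parameters, fit

T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)).

Report individual deletions from the smallest support where ΣE/ΣT, summed upward, is below 0.1. Leave out cells without a successful, decaying fit.

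Scale k1, the depth-independent rate, to the genome and regress that burden on age, accounting for shared donors. Verify the allowance by comparing recovery of phaseable germline heterozygous deletions with and without it.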